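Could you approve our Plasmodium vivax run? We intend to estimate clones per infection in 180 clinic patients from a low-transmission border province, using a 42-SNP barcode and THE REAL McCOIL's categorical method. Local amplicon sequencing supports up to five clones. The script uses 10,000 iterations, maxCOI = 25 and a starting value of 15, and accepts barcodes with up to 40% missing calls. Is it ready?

Not quite. Your search starts well above any plausible answer and is free to go higher. An estimator given that freedom doesn't always come back when the evidence is thin. It may stall, or be misled by other quantities that it is fitting simultaneously.

Your gappy barcodes are the thin evidence. If they attract inflated counts, you'll report more mixed infection than the province has.

In simulations of low-transmission malaria, a generous maxCOI lets this method assign very high counts to single-clone samples with no heterozygous calls, particularly where many calls are missing or show the minor allele. The cause is unsettled. For your vivax panel this is a suspicion, so test it.

Make maxCOI = 5 the primary run, with M0 = 2. Repeat at 10 and 25, also varying M0, and list each patient's estimates beside their heterozygous and missing fractions. Sound estimates for homozygous samples should stay at one, and any that leap are artifacts. Relapses can add clones in vivax, so go above five if samples reaching that limit have the heterozygosity to justify it.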